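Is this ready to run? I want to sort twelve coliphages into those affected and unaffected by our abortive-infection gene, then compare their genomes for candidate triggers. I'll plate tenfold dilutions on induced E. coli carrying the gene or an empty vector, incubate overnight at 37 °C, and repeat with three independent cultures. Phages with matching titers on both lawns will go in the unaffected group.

Best answer: Look at what it takes to enter that group. A phage only has to reach a visible endpoint, with all night to do it. When a test is that forgiving, very different levels of activity end up with much the same score. Biochemists meet this when comparing versions of APC, a protein that promotes tagging of another protein: the reaction goes so far unaided that the variants look alike until it is deliberately slowed.

Your phages can probably make plaques on a fraction of their normal progeny. Some inhibited ones could thus land in the unaffected group, and you might reject the real trigger because it occurs on both sides.

So the plan needs an addition. Plating can understate defense, even with tight replicates, and you should measure multiplication in liquid for all twelve before sorting them. Check that induction doesn't slow growth, match the culture densities, and add 0.001 to 0.01 phage per cell. Put the same dose in cell-free medium to measure input. Shake for roughly three hours, adjusted so that the control amplifies at least a hundredfold without levelling off. Remove cells and titer on the empty-vector strain. Any phage whose final-to-input ratio is consistently below the control's across three biological replicates belongs in the affected group, whatever its plaque count.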